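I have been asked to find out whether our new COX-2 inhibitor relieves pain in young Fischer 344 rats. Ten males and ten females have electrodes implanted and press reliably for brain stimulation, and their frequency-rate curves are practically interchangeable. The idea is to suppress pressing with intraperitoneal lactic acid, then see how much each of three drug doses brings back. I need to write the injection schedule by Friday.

First I must find a separate acid concentration for each sex, since matching baselines don't guarantee matching sensitivity. At 1 ml/kg, I should expect 1.8% in females to lower maximal rate (Rmax) about as much as 5.4% in males. I won't give females 5.4%, because one injection can nearly abolish pressing and leave it depressed two weeks later. Giving everyone 1.8% would challenge males so mildly that a weak drug could look male-specific.

Those figures rest on one laboratory, the recovery evidence is especially thin, and findings elsewhere are mixed, so I'll check our own rats. Once Rmax and the half-maximal frequency (EF50) stay within 15% of their means for five sessions, I'll pilot ascending concentrations in a few of each sex. I want similar, partial losses, calculated as Rmax before minus Rmax after.

Every rat must regain its original baseline before another test. I'll counterbalance treatments, include ketoprofen as a positive control, and analyze each sex separately with its concentration stated. Matched behavior won't entitle me to claim equal pain.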